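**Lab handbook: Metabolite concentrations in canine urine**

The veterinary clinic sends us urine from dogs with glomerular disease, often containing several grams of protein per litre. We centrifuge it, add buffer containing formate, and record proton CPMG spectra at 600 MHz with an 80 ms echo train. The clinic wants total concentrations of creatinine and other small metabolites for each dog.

1. Calculate visible concentrations against a nonbinding reference, allowing for dilution. These can be low, because CPMG filters out protein-bound signal.
2. Record well-shimmed, protein-free standards in the same buffer, with identical temperature and apodization, to establish unbound linewidths.
3. Fit half-height widths in Hz for formate and one resolved line per metabolite. Inspect every fit, since a 0.1 Hz error moves the correction factor by about 0.06.
4. Subtract formate's standard width from its sample width. Formate does not bind, so this isolates shimming.
5. Subtract that difference and the metabolite's standard width from its sample width. The remainder tracks signal lost through fast-exchange binding. Clearly negative values suggest a bad fit or reference.
6. **Multiply the visible concentration by (0.567 × remainder + 0.9984).** Treat each specimen individually, because protein content varies. This already covers T₂ loss.
7. Compare a few methanol-extracted aliquots, because these empirical coefficients may not transfer exactly to dogs.
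8. Report linewidth-corrected estimates, omitting vanished, unresolvable or slowly exchanging signals, whose widths cannot reveal the loss.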